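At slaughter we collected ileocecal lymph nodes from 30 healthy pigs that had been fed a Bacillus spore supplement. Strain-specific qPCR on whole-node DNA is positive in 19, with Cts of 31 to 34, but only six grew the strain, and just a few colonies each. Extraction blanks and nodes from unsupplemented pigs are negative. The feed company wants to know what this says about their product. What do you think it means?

Most likely, small amounts of the strain reach the gut-draining nodes, and little remains alive. Immune cells routinely carry gut bacteria there, so in healthy pigs this alone shows neither harm nor benefit.

The gap between qPCR and culture is unsurprising. PCR also detects killed bacteria, and both assays are near their limits, so some culture negatives will be sampling misses. Your controls argue against reagent contamination and cross-reaction, but cannot exclude transfer from spore-rich gut contents at slaughter, the main alternative explanation. Whole-node samples also include the capsule and attached lymphatics, where drained bacteria can lodge. Claiming entry into the lymphoid tissue would need stained sections, which may be impractical with so few organisms.

I would follow up in this order:

- Check surface contamination by swabbing the capsule, then searing it and sampling the interior. Positive interiors with cleaner surfaces support true uptake from the gut.
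- Plate more homogenate, with and without heating at 80 °C for 10 minutes. Similar counts suggest dormant spores, while a drop suggests germinated cells.
- Spike negative nodes with known spore numbers to measure recovery, since spores resist DNA extraction.
- Culture spleen, liver and muscle, and sample again after two to four weeks off the supplement, to test spread and persistence.

I would tell the company: "Strain DNA was detected at low levels in 19 of 30 nodes, and a few viable organisms in six. This is consistent with normal immune sampling of the gut, although slaughter contamination has not been excluded. These data do not establish entry into the node's lymphoid tissue, colonization, immune benefit or systemic spread."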